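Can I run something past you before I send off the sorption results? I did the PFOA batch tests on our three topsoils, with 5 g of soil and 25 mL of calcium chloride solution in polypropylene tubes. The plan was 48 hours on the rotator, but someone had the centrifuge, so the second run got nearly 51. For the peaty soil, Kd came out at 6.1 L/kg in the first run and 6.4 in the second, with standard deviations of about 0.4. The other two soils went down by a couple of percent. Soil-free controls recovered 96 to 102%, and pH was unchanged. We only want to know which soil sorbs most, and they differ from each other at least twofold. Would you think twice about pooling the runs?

No, I would pool them. Three extra hours on a 48 hour equilibration is a small change, and the peaty soil's shift of 0.3 L/kg is about 5%, within your replicate scatter. The other soils moved slightly the other way, your controls and pH are fine, and differences this small cannot upset a ranking with twofold gaps.

Report the pooled mean, standard deviation and number of replicates for each soil, note in the methods that the runs lasted 48 and approximately 51 hours, and send them off.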